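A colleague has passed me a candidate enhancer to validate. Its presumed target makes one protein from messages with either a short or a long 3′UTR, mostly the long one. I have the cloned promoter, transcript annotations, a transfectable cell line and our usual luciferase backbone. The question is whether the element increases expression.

Ordinarily I'd compare that backbone with and without the enhancer, but its strong SV40 polyadenylation site would conceal any improvement in cleavage. I'll therefore run the comparison twice with the native promoter, once with SV40 and once with about 100 bp around the gene's proximal site replacing it. The SV40 fold change estimates transcription. Dividing the proximal fold change by it estimates processing, and I'll check that proximal output itself rises. Precedent is limited, so I'll verify reduced read-through, then perturb the endogenous enhancer and measure isoforms as well as total mRNA.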